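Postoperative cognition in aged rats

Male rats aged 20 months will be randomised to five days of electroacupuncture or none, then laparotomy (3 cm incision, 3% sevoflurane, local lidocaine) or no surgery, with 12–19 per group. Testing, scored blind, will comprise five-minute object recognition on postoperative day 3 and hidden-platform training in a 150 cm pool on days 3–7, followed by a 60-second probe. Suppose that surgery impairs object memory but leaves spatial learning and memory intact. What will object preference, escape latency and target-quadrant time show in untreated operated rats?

Untreated operated rats will show a reduced preference for the novel object, falling towards 50% of exploration time (a discrimination index near zero), while unoperated controls favour it. Their escape latency will shorten over days 3–7 much as it does in controls. In the probe, they will spend about as long as controls in the target quadrant, and more than the 15 seconds expected by chance.

Object recognition relies on a rat spontaneously investigating whatever it does not remember. If memory of the familiar object is weak, both objects attract similar attention. The water maze instead measures learning and recall of a location from distant cues, reinforced over repeated trials. The tasks draw on partly different circuits, so one can be impaired while the other is spared.

Aged rats might move less after a laparotomy, which raises the question of whether poor mobility could pass for poor memory. To alter object preference, it would have to suppress exploration so much that the rats barely sampled the objects. Preference is a proportion of each animal's own exploration, so a rat that investigates for 20 seconds instead of 30 can still give two-thirds of that time to the novel object. By day 3, sevoflurane has long since cleared, and rats have generally resumed ordinary walking and sniffing after an incision of this size. Escape latency is the measure most sensitive to slowness, but any residual effect should be small and fade during training. Quadrant time depends mainly on where the rat searches, and the probe comes about a week after surgery. Reduced mobility is therefore unlikely to change this pattern.

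The expected result is a selective loss of novel-object preference alongside a normal learning curve and normal probe performance. Any protection from electroacupuncture would appear as restored object preference, since there is no water-maze deficit to rescue.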